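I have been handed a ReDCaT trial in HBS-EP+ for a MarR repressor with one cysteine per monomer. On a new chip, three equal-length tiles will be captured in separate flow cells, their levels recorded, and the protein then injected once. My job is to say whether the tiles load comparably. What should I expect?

This is a mass measurement involving a protein that might link to itself, which can exaggerate binding. Without reductant, a single cysteine can make a MarR repressor respond strongly on every tile, probably through disulfide-linked multimers, and that is why operator screens need 1 mM DTT.

It may well happen in this injection. But to distort a reading, the protein has to be present, and my numbers are recorded before any has touched the chip. Its oxidation state can't change them.

I will use HBS-EP+ as planned, inject the tiles at equal concentrations for equal times, and subtract each starting baseline. With similar amounts of linker in each cell and well-annealed DNA, I expect three similar, stable capture steps.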